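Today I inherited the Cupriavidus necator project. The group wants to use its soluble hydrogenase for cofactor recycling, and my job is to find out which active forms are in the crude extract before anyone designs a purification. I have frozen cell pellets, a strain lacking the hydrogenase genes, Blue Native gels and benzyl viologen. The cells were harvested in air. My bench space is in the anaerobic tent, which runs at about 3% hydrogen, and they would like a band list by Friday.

My first thought was to stain in a tray in the tent, but I should work out how much substrate that gives. At room temperature, dissolved H2 is about 0.8 mM times the partial pressure in atmospheres, and 0.8 mM times 0.03 is only 24 µM. Pure hydrogen gives over thirty times more. Hydrogen also helps reactivate oxidized [NiFe] enzymes, which could matter after harvesting in air. Since complexes respond unequally, I could miss a major form and have the group purify the wrong thing.

So the list has to come from a gel kept under 100% H2. I will run two chilled, anoxic gels with equal loads and the deletion strain on each. A scarce enzyme needs around 200–400 µg of crude protein per lane, though mine may need less.

Inside the tent, I will seal one gel in a gas-tight jar of anoxic buffer with 1 mM benzyl viologen, adding tetrazolium chloride for a lasting record. I will flush the jar with pure hydrogen at the vented gassing station and leave it under that gas, taking photographs through the glass until no new bands appear. The second gel gets the same dye and time under tent gas, purely to show which forms need high hydrogen.

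Then I will cut out every active band that the deletion strain lacks, weak ones included, for mass spectrometry. I will name them by apparent mass and test compositions against summed subunit masses, allowing repeats. I must remember that complexes can share a position, small subunits can go undetected, and the run itself may create fragments. If a band vanishes between batches, I will check subunit distributions along the sliced lane before calling it disassembly.

The evidence behind this precaution is qualitative and comes from one cyanobacterial enzyme, so my two gels will tell me whether it holds here. To learn which forms work in the recycling reactor, I will also need to test at its hydrogen pressure.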